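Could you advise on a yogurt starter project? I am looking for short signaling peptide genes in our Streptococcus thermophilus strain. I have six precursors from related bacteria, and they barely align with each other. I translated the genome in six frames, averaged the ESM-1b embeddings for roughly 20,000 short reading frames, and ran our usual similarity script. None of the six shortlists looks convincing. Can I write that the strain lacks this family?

Not yet. If your script uses cosine, it can overlook a true relative with all six queries in a background that large. Take the raw averaged vectors, calculate Manhattan distance, Σ|qᵢ − xᵢ|, between each query and reading frame, and inspect the smallest values. Do not normalize, since that discards vector length just as cosine does. Labs report mixed results, and your family may behave differently, so add your known precursors to the full background. Trust a metric only if they retrieve each other in the top five, ignoring self-matches.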